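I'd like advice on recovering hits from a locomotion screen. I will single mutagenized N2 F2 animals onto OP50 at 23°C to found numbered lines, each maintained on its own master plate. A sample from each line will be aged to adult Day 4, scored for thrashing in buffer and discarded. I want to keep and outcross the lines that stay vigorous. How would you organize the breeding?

Keep every master plate fed and reliably matched to its assay sample, because that plate is where you will recover the hit.

Breeding takes extra thought when the Day 4 animal you score must also become the parent. She is running short of sperm by then, and a transient FUdR pulse before mating with young males gives more progeny than the males alone. Your scored animals are discarded, however, and their young relatives on the master plate have plenty of sperm. There is no shortage for a pulse to fix.

When a line scores well, pick several L4 hermaphrodites from its master onto separate plates and let them self. Age and retest a sample of each subline alongside N2, since the original line may still be segregating. Freeze the sublines that keep the phenotype.

For outcrossing, mate L4 hermaphrodites with young wild-type males, single the F2, and score samples of their descendants as before. Go ahead with ordinary breeding from the untreated master plates.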